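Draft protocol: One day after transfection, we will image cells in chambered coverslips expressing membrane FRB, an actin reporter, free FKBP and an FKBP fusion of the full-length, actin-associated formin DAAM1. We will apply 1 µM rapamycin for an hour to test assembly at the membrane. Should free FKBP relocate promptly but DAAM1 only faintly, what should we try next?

Comments: Two cargoes would have the same address and different fates. That points to the cargo, whose own properties can block delivery however good the targeting system is. A fluorescent NADPH sensor with a long linker likewise fails to accumulate in mitochondria, although the cause is unknown, and shortening the linker restores delivery.

Free FKBP would vouch for your drug and anchor. DAAM1 is probably caught on actin, so discarding the construct could waste a functional protein. Waiting over 20 hours helps recruitment but is toxic. Instead, take the filaments apart long enough to capture it.

1. Add 1 µM rapamycin and 500 nM latrunculin A together.
2. Watch at least once a minute for membrane recruitment and short-lived actin nodes, allowing about 15–20 minutes.
3. When both appear, rinse three times in about three minutes with warm, latrunculin-free medium containing 1 µM rapamycin.
4. Leave the cells in that medium and record actin recovery without delay.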